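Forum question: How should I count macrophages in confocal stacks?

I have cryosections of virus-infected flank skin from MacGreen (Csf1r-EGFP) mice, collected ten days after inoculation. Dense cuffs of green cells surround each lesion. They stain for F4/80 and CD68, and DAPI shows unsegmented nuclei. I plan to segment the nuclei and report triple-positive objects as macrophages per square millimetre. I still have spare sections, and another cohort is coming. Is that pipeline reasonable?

Best answer: Stain the spare sections for Ly6G before naming those objects. In infected mouse skin, a Ly6G+ cell that probably never was a monocyte can show all three of your signals and a mononuclear shape. Better segmentation cannot distinguish it. Day ten offers no reassurance either, because such cells can build up after monocytes and outnumber them in the second week.

1. Use directly conjugated anti-Ly6G clone 1A8, together with anti-Ly6C. Move CD68 to an adjacent section if you need a channel. Avoid Gr-1 (RB6-8C5), which detects both Ly6 antigens.
2. Confirm that 1A8 works after your fixation, using identically processed spleen, and set thresholds with controls omitting each antibody.
3. Score Ly6G first, then GFP and the macrophage markers within each class. Inspect individual optical planes so that touching cells are not merged.
4. Subtract the Ly6G+ percentage of your objects from 100%. This is a ceiling on their monocyte/macrophage share, since dendritic cells and eosinophils may remain.
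5. Check the next cohort by flow cytometry, sampling early and into week two. Take CD11b+ singlets negative for CD19, CD90 and NK1.1, divide them by Ly6C and Ly6G, and read the other markers against fluorescence-minus-one controls.
6. Ideally, examine CX3CR1-GFP mice too, as separate animals because both reporters are green. Ly6G+ cells lacking that reporter are unlikely to come from monocytes. Surface CD115 is a poor substitute because it can be undetectable in digested inflamed skin.

The complete phenotype is known from just one viral skin model, so your lesions may differ. If Ly6G+ cells turn out to be rare, run your pipeline as planned. If they are common, report their density separately by phenotype, without assuming they are classical neutrophils. Meanwhile, label the axis "Csf1r-GFP+F4/80+CD68+ cells per square millimetre."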